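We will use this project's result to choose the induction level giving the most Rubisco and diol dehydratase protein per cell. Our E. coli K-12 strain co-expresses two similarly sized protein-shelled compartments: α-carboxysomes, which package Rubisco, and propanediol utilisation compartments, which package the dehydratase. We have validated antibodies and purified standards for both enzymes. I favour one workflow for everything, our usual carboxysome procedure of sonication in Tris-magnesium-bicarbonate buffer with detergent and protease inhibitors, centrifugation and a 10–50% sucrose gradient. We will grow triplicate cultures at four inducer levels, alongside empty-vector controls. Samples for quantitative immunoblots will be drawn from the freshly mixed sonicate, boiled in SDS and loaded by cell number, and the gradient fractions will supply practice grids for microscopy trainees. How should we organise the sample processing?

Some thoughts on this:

Our decision will rest on band intensities, converted to enzyme amounts with purified standards and divided by the number of cells loaded. With validated antibodies and empty-vector controls, the identity and calibration of those bands are well covered. What matters next is whether the material in each lane represents everything the cells contained.

The obvious worry is using a carboxysome procedure on propanediol utilisation compartments, whose shells may tolerate sonication and detergent less well. Broken shells would release dehydratase, which would stay near the top of the gradient and make purified fractions underestimate it. But we draw the blot samples from the mixed sonicate before any centrifugation. Enzyme that has leaked is still in that tube, and boiling in SDS dismantles the shells anyway, so breakage does not change the total. Likewise, two similarly sized compartments may overlap in sucrose, but those fractions only supply practice grids and have no bearing on the induction choice.

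Could strong induction hide protein in inclusion bodies, or could uneven sonication leave some cells intact? Either would bias a cleared supernatant. Here, fresh mixing keeps aggregates and surviving cells in the aliquot, and hot SDS extracts both. Aggregated enzyme will count towards the result, which is appropriate because we asked for protein per cell. Released enzyme might be more exposed to proteases, but inhibitors are present and prompt boiling leaves little time for degradation. Induction may also slow growth, yet loading by cell number keeps differences in culture density out of the comparison, and triplicates will show the variation between cultures.

The single workflow is sound for this purpose, and we can go ahead with confidence. We sonicate each culture in the usual buffer, take and boil the freshly mixed aliquot, blot by cell number against the standards, and send the remainder through centrifugation and the gradient for the trainees.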